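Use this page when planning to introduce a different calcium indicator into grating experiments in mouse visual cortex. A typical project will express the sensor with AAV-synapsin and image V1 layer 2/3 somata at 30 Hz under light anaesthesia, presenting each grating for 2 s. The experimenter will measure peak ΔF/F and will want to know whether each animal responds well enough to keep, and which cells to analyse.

1. Look up which indicator produced the existing benchmark. In this preparation, jGCaMP8f gives smaller peaks than jGCaMP7f, 8m similar ones and 8s larger ones, although all three give larger single-spike responses. At the 75th percentile, expect roughly 0.4 times the 7f value with 8f and double with 8s.

2. Record controls with the new indicator, at your stimulus and frame rate. This is the essential step, because an inherited benchmark can make normal recordings look weak.

3. Calculate the benchmark's summary from each cell's preferred-stimulus peak. Keep baseline, neuropil correction and cell inclusion consistent, since each shifts the result.

4. Where values disagree, first try rescaling by the new-to-old indicator ratio. Measure it under matching conditions, since it is not universal.

5. Select responsive cells by one-way ANOVA at P < 0.01 for increased fluorescence. This gives similar fractions for 8f and 7f, whereas an inherited floor penalizes 8f.

6. Keep animals that fall within the range of the matched controls, and investigate those that fall below it.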